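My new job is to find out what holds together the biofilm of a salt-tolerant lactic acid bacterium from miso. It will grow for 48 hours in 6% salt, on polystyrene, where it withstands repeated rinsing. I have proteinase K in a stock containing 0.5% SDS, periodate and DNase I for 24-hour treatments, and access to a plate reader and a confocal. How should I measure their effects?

The usual fear is washing the film away by accident, but this one tolerates rinsing.

What concerns me more is that each reagent remodels the thing I'd be staining. Colour is a fair measure of mass only while uptake per unit stays constant, and chemical attack can change that. With crystal violet alone, I could mistake a frayed, dye-hungry layer for a thicker one, or decide that the targeted polymer wasn't there.

Both protease and periodate can push staining up in this sort of organism, possibly because the cells spread apart without coming off. DNase can bring it down even in salty spent medium, so DNA remains a serious candidate for the scaffold despite the film's age.

I'll run all three with crystal violet, and keep parallel wells for confocal biovolume. Each gets a cell-free blank and a control with its complete buffer, including the SDS, which can bind the dye itself. I'll stain some wells as treatment begins, to see whether the film is still accumulating, and photograph everything before dissolving the dye. A blank-corrected ratio to control below one will support a role for that polymer. Anything above one goes to the confocal before I interpret it.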